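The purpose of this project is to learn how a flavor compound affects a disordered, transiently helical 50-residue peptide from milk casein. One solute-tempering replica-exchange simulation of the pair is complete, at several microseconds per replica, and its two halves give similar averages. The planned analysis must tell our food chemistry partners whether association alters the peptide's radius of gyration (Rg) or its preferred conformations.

The usual first move is to split the trajectory into bound and unbound frames and subtract their mean sizes. However, agreement between halves does not make unbound frames a valid baseline. They can exceed the isolated peptide's Rg by around 1 Å, creating compaction that isn't there. Evidence on how widely this occurs is limited, so we will test for it.

1. Simulate the peptide alone (apo) for a similar time, keeping the force field, box and temperature ladder.
2. Label unscaled-replica frames bound at a peptide–compound heavy-atom distance of 6 Å or less.
3. Subtract apo Rg from the bound, unbound and all-frame means. These give the binding effect, baseline mismatch and net effect. Each uncertainty is √(SE₁² + SE₂²), using blocking errors.
4. Calculate Sα, a smooth count of helical six-residue windows, and plot −RT ln P(Rg, Sα) for apo and bound.
5. Compare the fraction with Sα just beyond the main apo minimum or higher and Rg inside the compact basin, varying both cutoffs. This fraction can grow without any change in average size.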